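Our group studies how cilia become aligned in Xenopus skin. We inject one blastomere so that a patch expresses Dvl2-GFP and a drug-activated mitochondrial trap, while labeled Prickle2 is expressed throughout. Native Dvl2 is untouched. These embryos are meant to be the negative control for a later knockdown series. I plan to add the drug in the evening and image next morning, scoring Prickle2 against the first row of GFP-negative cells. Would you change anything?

Those embryos may not be negative. Trapping tagged Dishevelled can disrupt junctional complexes despite the native pool, releasing Prickle in a way that long-term depletion may never show. This is known from fly wings, so test it in frog skin.

Image before dosing and every ten minutes as Dvl2-GFP leaves the junctions, because release can fade within an hour. Quantify cytoplasmic Prickle2 row by row in each direction from the patch, since the effect can pass into GFP-negative cells. Use as references only rows that match drug-treated embryos lacking Dvl2-GFP.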